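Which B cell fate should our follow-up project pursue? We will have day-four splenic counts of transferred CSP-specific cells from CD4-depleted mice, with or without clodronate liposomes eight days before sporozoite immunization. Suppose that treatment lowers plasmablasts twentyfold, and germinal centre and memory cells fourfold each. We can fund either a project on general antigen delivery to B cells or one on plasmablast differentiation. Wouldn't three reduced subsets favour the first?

Find out what happens to total B cells before committing the money. Under this schedule, the spleen's whole B cell population can be much smaller, with plasmablasts the only donor subset to decline more steeply. Findings are mixed across labs, so bead-count yours, preferably against empty liposomes, and show the totals in the proposal.

If they are down, work out 100 × subset count ÷ total B cells for each spleen. Should your pool be fourfold smaller, the germinal centre and memory frequencies would be unchanged, while plasmablast frequency would still be fivefold lower. Plasmablasts would also make up less of the donor population.

That wouldn't prove the other fates intact, since it remains unsettled whether donor cells decline with the pool regardless of priming. Include 3–4 unimmunized recipients per treatment and look for similar donor frequencies among their B cells.

If those frequencies agree and only plasmablasts outpace the overall loss, fund the plasmablast project, with macrophage dependence as a hypothesis to test.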